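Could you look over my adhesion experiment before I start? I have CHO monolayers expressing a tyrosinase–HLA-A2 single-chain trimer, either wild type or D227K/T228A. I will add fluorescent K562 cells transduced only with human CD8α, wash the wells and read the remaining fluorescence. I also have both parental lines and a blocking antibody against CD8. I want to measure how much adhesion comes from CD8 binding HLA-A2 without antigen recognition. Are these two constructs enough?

Adhesion readings arise when enough bonds form between two cells to hold them together through a wash. With cognate T cells, the TCR both binds the trimer and signals to strengthen attachment. Isolating CD8's contribution would then call for a trimer that the TCR cannot recognise. V152E would be the first candidate, because K66A can leave recognition and lower surface expression.

Your K562 cells have no TCR, and you have added only CD8α. There is no antigen recognition to remove, so your two constructs are enough.

1. Stain both CHO transfectants with an HLA-A2 antibody whose binding is unaffected by the α3 mutations. Sort for similar, high levels if needed, since CD8 binds weakly and adhesion depends on density.
2. Confirm strong surface CD8 on the transduced K562 cells.
3. Grow wild-type, D227K/T228A and parental CHO cells to equal confluence.
4. Label the transduced and parental K562 cells, and add equal numbers of each to separate replicate wells of every monolayer. Include wild-type wells with the CD8 blocker and with an isotype control.
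5. Incubate all wells for the same time, read the input fluorescence, wash gently and uniformly, and read again. Check that the monolayers are intact.
6. Subtract the fluorescence of monolayers alone from both readings. Divide the final value by the input value to obtain the fraction retained.
7. For the CD8-positive cells, subtract the fraction retained on D227K/T228A from the fraction retained on wild type. This estimates adhesion due to CD8 binding. The difference should shrink with the blocker and be absent with parental K562 cells.
8. Repeat on separate days, and report the mean difference with its confidence interval, treating each day as one replicate.

You can interpret that difference directly as CD8αα-dependent adhesion without antigen recognition.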